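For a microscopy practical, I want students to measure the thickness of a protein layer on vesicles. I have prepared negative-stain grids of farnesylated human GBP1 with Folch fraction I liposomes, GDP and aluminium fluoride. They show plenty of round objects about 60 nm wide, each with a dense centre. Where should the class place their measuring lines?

Such images typically arise when GBP1 buries its lipid anchors in its own discs and stacks, leaving Folch vesicles mostly uncoated. Your class would probably be measuring free polymers.

Remake the specimens with brain polar lipid extract or Folch containing 25% cholesterol. Extra phosphatidylserine or PI(4,5)P2 will not do the job. Have students measure outward from the vesicle edge, expecting roughly 28 nm.

Laboratories disagree on this preference, so check it first. Free discs should also appear without liposomes, while true binding raises protein-to-lipid FRET on activation.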